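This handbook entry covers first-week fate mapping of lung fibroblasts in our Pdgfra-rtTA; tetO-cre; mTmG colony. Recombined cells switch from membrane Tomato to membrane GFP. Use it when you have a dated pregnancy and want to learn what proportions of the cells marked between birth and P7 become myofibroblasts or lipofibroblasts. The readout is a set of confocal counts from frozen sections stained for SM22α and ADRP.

1. Leave the pregnant dam on ordinary chow, because embryonic induction marks additional lineages.
2. Weigh each pup at P0. The injection volume in microliters is dose (mg/kg) × weight (g) ÷ concentration (mg/mL).
3. **Inject each pup once intraperitoneally with 100 mg/kg doxycycline.** At 10 mg/mL in sterile saline, a 1.3 g pup needs 13 µL. This step matters most, since feeding or injecting the dam relies on milk, which probably carries too little drug.
4. Use a 30-gauge or finer needle and inspect the site, because a leaked droplet can be much of the dose.
5. Supply 625 mg/kg doxycycline chow to the dam from P0 to P7. Exposure continues, so record the labeling window as a week.
6. Examine undosed pups of matching genotype to confirm that background GFP is rare.
7. Score GFP among PDGFRα-positive cells before scoring fates. This regimen rests on limited evidence, and sparse labeling can still give plausible fate proportions.
8. If coverage is poor, review injection technique first, then pilot repeat dosing.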